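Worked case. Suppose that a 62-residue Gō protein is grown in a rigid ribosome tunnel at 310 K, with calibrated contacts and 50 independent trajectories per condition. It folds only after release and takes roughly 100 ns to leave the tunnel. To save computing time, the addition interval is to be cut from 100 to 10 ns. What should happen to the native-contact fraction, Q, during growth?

The familiar concern, that folding will lag behind synthesis, carries little weight for a protein that folds afterwards anyway.

However, the change also speeds delivery into a restricted space without speeding diffusion out of it. Wherever inflow overtakes clearance, the contents become denser, and any measure based on proximity is liable to rise.

Q is such a measure, since it counts native pairs lying close together. At the new setting, ten residues arrive in the time that a released chain needs to escape. Expect Q to be too high, by an amount that cannot be predicted. An unwary reader would conclude that folding starts inside the ribosome.

Excessively fast elongation can thus create contacts, and the interval must leave time for movement along the tunnel even when folding comes later. Before accepting 10 ns, compare its mean Q with that at 100 ns, length by length, using uncertainties from the independent trajectories. Check 100 ns against 1,000 ns likewise, and adopt the shortest interval that agrees with its slower partner. Crowding is the probable explanation, but the evidence is thin and indirect. To test it, count the residues in the tunnel at equal chain length: the rapidly grown chains should have more inside.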